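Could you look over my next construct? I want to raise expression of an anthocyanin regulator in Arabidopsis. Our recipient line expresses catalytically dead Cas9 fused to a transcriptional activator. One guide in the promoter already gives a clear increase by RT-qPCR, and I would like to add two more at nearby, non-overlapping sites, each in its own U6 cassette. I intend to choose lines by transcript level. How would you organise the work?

Extra guide cassettes can lower the yield of precise knock-ins when one guide already supports efficient cutting and donor repair, and junction assays can conceal the drop. Not every lab sees this, so test it directly if you later attempt an insertion. Your Cas9, however, is catalytically dead. It makes no break and there is no repair outcome to spoil. Several guides along a promoter are a normal way to recruit more activator, and transcript level is the right readout.

1. Assemble the three-guide construct as proposed.

2. Transform it alongside your existing construct and a non-targeting control, and collect several independent lines of each, since insertion position affects expression.

3. Harvest the same tissue at the same age and time of day, with all plants under matched lighting.

4. Run RT-qPCR against two stable reference genes, and compare normalised Cq values using independent lines as replicates.

5. Keep the healthy lines with the highest expression, and confirm that activation persists in the next generation.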